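Scoring nuclei in a worm embryo is meant to reveal whether paired gut cells have rotated from left and right to top and bottom. However, nuclei can shift within cells that have not turned, so severe mutants look nearly normal until their membranes are labelled.

The difficulty is general. Any marker that can reach its expected state without the whole process finishing will count some failures as successes.

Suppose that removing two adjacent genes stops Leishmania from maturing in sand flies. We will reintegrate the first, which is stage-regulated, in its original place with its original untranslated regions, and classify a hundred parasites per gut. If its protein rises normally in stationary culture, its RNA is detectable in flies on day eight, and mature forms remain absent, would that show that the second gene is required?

The argument takes two markers of restoration for restoration itself. The RNA is like the nucleus, found where it should be, while protein in gut parasites is like the cell outline that nobody has examined. If the two have parted company, we overrate the add-back and assign the second gene a role without evidence.

They can part company in Leishmania, by an unknown mechanism. Native position, native untranslated regions, normal regulation in culture and transcript in the fly are all compatible with undetectable protein there.

Immunostain gut-derived cells beside wild type, the deletion and an intact two-gene add-back, matching stages by morphology. Proper protein without rescue, alongside rescue by the intact locus, shows that the first gene is insufficient. Unlike a membrane label, however, this stain may leave an ambiguity. Absence at a normally expressing stage implicates the construct, but absence in cells that never get that far may be either the origin or the outcome of their arrest. In both cases, draw no conclusion about the second gene.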